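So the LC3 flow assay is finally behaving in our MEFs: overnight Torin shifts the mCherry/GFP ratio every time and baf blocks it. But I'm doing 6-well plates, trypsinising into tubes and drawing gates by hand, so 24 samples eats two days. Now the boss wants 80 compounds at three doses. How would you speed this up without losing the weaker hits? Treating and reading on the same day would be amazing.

Move to 96-well plates and a plate sampler, but keep the overnight treatment until a pilot shows that a same-day read catches weak hits.

Your 240 conditions fit on four plates per replicate, with room for vehicle, Torin, Torin plus baf, and a low Torin dose that mimics a weak hit. Seed around 5,000 cells per well, dose the next afternoon from a master plate with matched DMSO, and read the following morning. Run two or three replicates on separate days.

To harvest, wash, add 30 µl trypsin, quench with 120 µl cold PBS containing 2% serum, EDTA and DAPI, and acquire straight from the plate with mixing. Aim for 3,000 to 5,000 live cells per well, roughly an hour per plate, and harvest each plate just before reading. Use one gating template, batch export medians for the ratio and each colour, and normalise to each plate's controls. Check both colours separately to catch fluorescent compounds, then retest hits with baf.

To see whether same-day reading is possible, run a Torin titration at 6 and 8 hours alongside overnight, with and without baf. That early, mCherry can fall almost as much as GFP, cancelling real flux in the ratio, so also score GFP loss (autolysosome formation) and mCherry loss (degradation) separately. This may not hold in your MEFs, so switch only if the low doses separate from vehicle as well as they do overnight. If you screen this way, correct each colour for nonspecific changes against identically treated cells expressing mCherry-GFP without LC3, which means another line and twice the wells.

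If you have no sampler, borrowing one is worth it, though harvesting by multichannel into cluster tubes still saves much of the work.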